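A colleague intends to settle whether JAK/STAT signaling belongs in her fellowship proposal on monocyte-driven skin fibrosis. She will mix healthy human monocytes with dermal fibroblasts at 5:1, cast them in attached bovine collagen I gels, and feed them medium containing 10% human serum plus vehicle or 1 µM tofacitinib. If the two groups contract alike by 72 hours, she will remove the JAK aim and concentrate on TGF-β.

A contraction measurement at 72 hours is the accumulated product of three days of signaling and pulling, so it reflects when a drug arrived as well as what it blocks. Here the arrival time is decisive. Tofacitinib at 1 µM in the first feed allows strong contraction, whereas adding it after 24 hours produces strong inhibition. Her plan is therefore likely to remove a worthwhile aim.

A follow-up with the TGF-β receptor inhibitor SB-505124 would reinforce the error, since that drug does work in the first feed, though not at 24 hours. It is tempting to conclude that TGF-β acts first and JAK second, but that remains speculation and would not by itself account for the failed early dose.

She should add gels that stay untreated for one day and then receive 1 µM tofacitinib, with their own vehicle controls and the same endpoint. Viability should be checked throughout, and a negative result should count only if phospho-STAT3 is demonstrably suppressed.

The plan should go ahead with both addition times, and the JAK aim should stay until those results are in.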